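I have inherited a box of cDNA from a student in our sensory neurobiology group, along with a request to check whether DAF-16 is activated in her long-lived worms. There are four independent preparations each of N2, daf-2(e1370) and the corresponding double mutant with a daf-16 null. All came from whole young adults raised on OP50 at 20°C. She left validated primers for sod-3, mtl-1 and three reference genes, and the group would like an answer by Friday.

Are two induced genes enough for this job? They would worry me in a ciliary mutant such as daf-10. Those animals need daf-16 for most of their extra lifespan, yet as young adults they leave sod-3 and mtl-1 near normal, and their DAF-16-like signature lies mainly in lowered repressed targets. For such a strain I would have to add genes like dod-24 and sort out their regulators genetically.

The mutation in this box, though, is in daf-2, the insulin/IGF-1 receptor gene. Reduced signaling through that receptor is the very condition in which sod-3 and mtl-1 report DAF-16 well, so her primers will do.

I will run all three genotypes together and subtract the mean reference Ct from each target Ct. Subtracting the N2 mean ΔCt then gives ΔΔCt, whose negative is the log2 fold change. Each independent preparation counts as one replicate. If both genes rise in daf-2 and that rise is lost in the double mutant, I will report DAF-16 activation. I can book the machine for tomorrow.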